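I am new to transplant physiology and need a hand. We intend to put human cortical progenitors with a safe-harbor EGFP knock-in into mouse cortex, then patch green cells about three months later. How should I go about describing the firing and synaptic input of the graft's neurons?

Limit your claim to the cells you can see. Some human neurons in these grafts show little or no EGFP, so your pipette will miss them. The evidence is unquantified tissue staining, but plan around it.

Identify graft neurons in fixed sections by co-staining for STEM121 (human cytoplasm) and MAP2 (neurons), keeping green free for native EGFP. Fill patched cells with Alexa Fluor 594 and confirm them with STEM121 afterward. Since later staining cannot change which cells you sampled, report every firing and input rate as describing EGFP-positive neurons only.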